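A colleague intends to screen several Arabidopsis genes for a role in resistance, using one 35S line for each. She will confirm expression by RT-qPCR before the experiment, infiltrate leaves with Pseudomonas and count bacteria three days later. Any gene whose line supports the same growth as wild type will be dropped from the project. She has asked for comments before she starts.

The weak point is the rule for dropping genes. It assumes that a line which overexpresses beforehand still does so once infected. Yet within about a day of Pseudomonas infiltration, 35S-driven output may have weakened, stayed the same or strengthened. Which of these is seen varies from lab to lab, for no established reason, so each of her lines needs testing. Infection can also raise a native gene's expression until wild type matches the line. A useful gene could then be discarded without ever having been tested in excess.

She should move the RT-qPCR into the infection experiment. For every line and for wild type, she needs infected and mock-infiltrated leaves from no fewer than three plants each, taken at 14 to 20 hours and on the day of counting. The primers should recognise native and transgenic transcripts alike, and the reference genes should be unresponsive to infection.

I would approve the screen with a revised rule. Unchanged bacterial growth counts against a gene only when its infected line clearly exceeds infected wild type in expression. The other genes stay in the project.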